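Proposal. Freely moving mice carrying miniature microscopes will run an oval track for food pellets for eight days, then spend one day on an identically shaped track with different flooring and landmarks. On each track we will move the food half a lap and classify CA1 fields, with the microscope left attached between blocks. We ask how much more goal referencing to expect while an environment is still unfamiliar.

Review. Remounting a microscope can scramble cell identities, but it stays in place across each reward move here.

My concern is the word "while". It implies a temporary state, yet observation stops before that state could end. Where a condition follows training elsewhere, a lasting product of that sequence and a brief reaction to change look alike on the first day.

The second track may well show more goal referencing, and the authors could wrongly conclude that it vanishes with familiarity. In head-fixed mice on tactile belts, goal coding can prevail in a second environment even after equal experience. The evidence is narrow, other labs find much weaker shifts, and extension to free movement is unestablished. I would therefore predict no particular size, and test for persistence directly.

Please continue the second track, with a fixed reward, until its lap count matches the first, and repeat the move there. Counterbalance the tracks, secure the baseline before any visit to the second, and include mice retested only on the first to measure time and repeated moves. Give goal, space and intermediate fractions for each animal at each stage. If unfamiliarity is responsible, the goal fraction should fall toward baseline. If it stays high relative to the controls, the aim should be reworded around environment history.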